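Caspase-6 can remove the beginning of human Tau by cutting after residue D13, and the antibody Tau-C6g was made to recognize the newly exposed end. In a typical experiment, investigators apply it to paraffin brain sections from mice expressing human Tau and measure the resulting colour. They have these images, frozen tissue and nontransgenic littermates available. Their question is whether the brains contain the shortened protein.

Start with what produces the colour:

Observed signal = binding to cleaved Tau + binding to other targets + detection background.

A no-primary slide measures only the last term. Wild-type mouse brain lacks the epitope, making the first term zero, yet it still stains. The middle term is therefore real and might explain everything seen in transgenic sections.

Separating the terms requires another property, such as size, which leads to a denaturing blot. That blot needs a known positive, so digest recombinant human Tau with active Caspase-6 at 37°C. It also needs known negatives, so include intact recombinant Tau and wild-type lysate. Load about 20 µg per brain and probe overnight at 4°C, at a Tau-C6g dilution that reveals digested but not intact protein. A Tau-sized sample band absent from both negatives then supports cleavage.

The inference does not run backwards. Brain-derived Tau can be cut and still go undetected, so an empty lane settles nothing. Support for the method is sparse, and detection in vivo is unproven. Test your own sensitivity by including Caspase-6-digested, heat-cleared brain lysate containing human Tau.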